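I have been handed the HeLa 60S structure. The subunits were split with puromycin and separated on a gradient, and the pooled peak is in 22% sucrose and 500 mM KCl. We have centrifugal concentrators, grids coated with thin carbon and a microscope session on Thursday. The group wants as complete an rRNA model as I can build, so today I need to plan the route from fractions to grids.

I am tempted to wash out the sucrose for contrast, but free subunits can clump and lose order at their surface without it, even on carbon. I will keep about 12% in the concentrator and 1.2% on the grid.

That takes one sixfold dilution, with each solute in the diluent at (6 × target − pool)/5. Aiming for 100 mM KCl, I need 10% sucrose and 20 mM KCl, plus 20 mM HEPES pH 7.5, 2 mM MgCl₂ and 2 mM DTT. I will concentrate to 2 µM without washing, then dilute tenfold into sucrose-free grid buffer just before plunging.

Since the goal is completeness, even a 2 Å core will not reassure me. I must inspect the stalks and expansion segments separately. If they are weak, I will prepare another batch with more sucrose and compare maps from equal particle numbers, filtered to 6 Å. Density that returns was probably lost through handling.

The best concentration is not established, so I will also screen either side of 1.2% for clumping and contrast.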